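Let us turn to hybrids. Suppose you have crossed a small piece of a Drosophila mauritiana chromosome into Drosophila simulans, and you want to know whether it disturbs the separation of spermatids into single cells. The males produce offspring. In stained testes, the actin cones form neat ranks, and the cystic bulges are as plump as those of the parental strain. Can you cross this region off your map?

You cannot do so yet. Offspring tell you that some cysts succeeded, and staining tells you that cones moved. Neither shows that each spermatid received a membrane. A testis can look this healthy with around half its cysts failing. That warning rests on very little material, so look directly in your own species.

Take several males aged two to four days, with matched parental controls, and cut testis cross-sections for transmission electron microscopy. Find central cysts whose major mitochondrial derivatives are electron-dense. Darkening starts before individualization, so let the controls show you how many unfinished cysts slip through your staging.

Now ask two questions. Does every axoneme, with its mitochondrial derivatives, sit inside its own membrane? And has the cytoplasm gone? Keep two tallies, because a wrapped spermatid can still carry a large finger of cytoplasm.

Count each cyst once and calculate the defective fractions for each male. Cross off the region only when both agree with controls within a margin you fixed in advance. Until then, it stays on your map.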